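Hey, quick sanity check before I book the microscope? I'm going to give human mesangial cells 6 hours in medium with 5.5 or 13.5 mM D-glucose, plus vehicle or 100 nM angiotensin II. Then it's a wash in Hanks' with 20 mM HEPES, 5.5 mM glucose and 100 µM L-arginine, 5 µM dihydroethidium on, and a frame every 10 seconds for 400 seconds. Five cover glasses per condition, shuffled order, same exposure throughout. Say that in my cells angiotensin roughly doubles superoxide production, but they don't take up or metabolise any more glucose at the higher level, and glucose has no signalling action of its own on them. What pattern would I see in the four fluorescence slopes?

With metabolism and signalling excluded, the extra glucose could still act as an osmolyte. You are adding 8 mOsm to roughly 290, a change of under 3%. That would shrink cells by a few percent at most, and volume regulation and glucose equilibration have six hours to absorb it. Appreciable osmotic stress generally takes tens of milliosmoles or more. The return to 5.5 mM glucose in the wash is an equally small step. To alter your pattern, this would have to shift superoxide production by tens of percent, which is unlikely. An 8 mM mannitol arm would be useful mainly if an unexpected glucose effect appeared.

The wash also removes angiotensin II, so you are measuring what persists from the pretreatment. Six hours of stimulation can increase oxidase expression and activity in ways that should outlast a wash and a recording of under seven minutes. Keep the interval from wash to imaging short and consistent.

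The imaging mixture isn't entirely inert either. Dihydroethidium can be oxidised by light and by routes other than superoxide, illuminated HEPES can contribute some peroxide, and arginine supports production of nitric oxide, which competes for superoxide. All four groups share these conditions, however, and about forty modest exposures should leave the background manageable. It could compress the ratio, since a background equal to half the basal signal turns a doubling into about 1.7-fold, but it would not create a glucose effect.

You should see two pairs of slopes. The vehicle slopes at 5.5 and 13.5 mM glucose should be about equal, and both angiotensin II slopes should be about equal to each other and roughly twice as steep, or a little less with background oxidation. Expect an angiotensin effect, with no glucose effect and no interaction.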